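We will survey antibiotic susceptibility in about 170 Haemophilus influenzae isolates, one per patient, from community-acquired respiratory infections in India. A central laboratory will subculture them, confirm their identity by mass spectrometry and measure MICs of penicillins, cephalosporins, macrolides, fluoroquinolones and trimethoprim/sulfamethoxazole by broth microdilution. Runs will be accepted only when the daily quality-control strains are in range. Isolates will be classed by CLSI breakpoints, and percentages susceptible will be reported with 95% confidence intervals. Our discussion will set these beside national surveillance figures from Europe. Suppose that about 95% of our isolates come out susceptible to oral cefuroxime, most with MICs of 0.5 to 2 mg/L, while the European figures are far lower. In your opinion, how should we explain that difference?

The reported percentage begins with bacteria in a patient and ends with a label attached to an MIC, and the two regions could diverge at any step between.

At collection, patients who are never cultured are left behind, and prior treatment can enrich for resistance. Transport and subculture may lose fragile isolates, but are unlikely to remove resistant ones selectively. Mass spectrometry excludes most lookalike species. Regional differences in sampling or in penicillin-binding protein 3 variants could be real, but would have to move much of the MIC distribution to explain such a gap.

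In the microdilution plate, each isolate becomes a concentration. Differences in medium or inoculum might shift this by about one dilution, and the quality-control strains guard against larger errors. Values of 0.5 to 2 mg/L are ordinary for H. influenzae and do not suggest an unusually sensitive population.

The last step discards the concentration and keeps only a category. CLSI calls oral cefuroxime susceptible at 4 mg/L or below. European surveillance generally uses EUCAST, whose oral breakpoints have placed susceptibility at 0.125 mg/L or below in older tables and at a nominal 0.001 mg/L in later ones, with resistance above 1 mg/L. An isolate at 0.5 or 1 mg/L therefore becomes intermediate or "susceptible, increased exposure", and one at 2 mg/L becomes resistant. This reflects different judgements about the exposure achieved by oral dosing, and it is large enough to turn 95% into nearly zero.

The difference is therefore most likely a breakpoint artefact and should not be presented as lower resistance in India. The Indian MICs should be reclassified with the EUCAST version and oral criteria used by each European source, checking whether its increased-exposure category was counted as susceptible. Both classifications should be reported with the MIC distributions, and only a gap that remains needs an epidemiological explanation.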